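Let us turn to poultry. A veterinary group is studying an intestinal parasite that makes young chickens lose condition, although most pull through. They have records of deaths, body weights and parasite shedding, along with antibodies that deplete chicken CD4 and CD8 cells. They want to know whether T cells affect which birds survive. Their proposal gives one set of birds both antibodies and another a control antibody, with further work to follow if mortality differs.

An immunologist would notice that no bird loses just one subset. Why does that matter? T cells can damage the gut as well as defend it, and one subset may restrain the other. Remove one and the bird may die. Remove both and the damaging cells go too, so mortality can look ordinary.

That reversal comes from one immunodeficient mouse model, and other mouse models disagree. Whether chickens show it is something you must check.

So begin with four groups at once: control, each antibody alone, and the pair. Calculate numbers for the smallest single-depletion effect you care about. Confirm depletion in the intestine and keep it going through recovery. Run three log-rank tests against control, each at 0.05/3, and corrected comparisons of the pair against each antibody alone.

Then look at the birds that lived. Weigh them daily and measure parasites late, because slow growth or persistent infection would give T cells a role in resolving disease. You may walk away only when the confidence intervals for all three treatments leave no room for an effect worth studying.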